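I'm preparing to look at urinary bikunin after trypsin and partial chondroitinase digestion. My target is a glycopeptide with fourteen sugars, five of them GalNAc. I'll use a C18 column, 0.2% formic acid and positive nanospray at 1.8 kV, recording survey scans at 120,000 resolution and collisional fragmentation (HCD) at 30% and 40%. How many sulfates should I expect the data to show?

You will observe the same molecule twice, once before and once after it is deliberately energised, and a loosely held group need not appear in both views. It tends to leave during activation while mostly surviving soft ionization, probably because only activation supplies enough energy to remove it quickly.

Your HCD fragments will therefore show too few sulfates, and possibly none. You could mistake that for undersulfated bikunin, or decide that positive mode has spoiled the survey scan as well.

Expect the intact precursor to carry around five, or roughly one per GalNAc, with some variation among glycoforms. Source loss under your conditions appears limited, although that has been examined on only one setup. This single positive run should be enough, with HCD identifying the peptide and the precursor giving the total. Take its neutral monoisotopic mass, subtract the peptide with any other modifications or adducts, subtract 2509.7269 for your unsaturated fourteen-sugar chain, and divide by 79.9568. Accept a whole-number composition within 10 ppm. If the precursors fall far below five, soften the source and treat those counts as minimums.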